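Dear student,

Acceptance standards written for strong signals tend to disqualify real things that happen to be weak. Certain small immune cells from mouse tumours carry proton currents so tiny that electrical leak distorts them. Ordinary requirements for current size and reversal voltage would probably reject many valid recordings. The losses would fall on one cell type, however many recordings were attempted.

Now to your scheduling question.

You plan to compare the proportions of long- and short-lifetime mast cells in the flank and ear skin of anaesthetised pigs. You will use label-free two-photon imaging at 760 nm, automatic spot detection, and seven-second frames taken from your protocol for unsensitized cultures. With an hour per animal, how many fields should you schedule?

Your detector is the acceptance standard, and the faintest cells correspond to those tiny currents. In living human dermis, the culture brightness order reverses, for no known reason: short-lifetime cells are about 2.5 times brighter than long-lifetime ones. I can only suspect this in pigs, but if it holds, extra fields would just give you a more precise undercount of the long-lifetime group.

The electrophysiologist needs a different test, whereas you can collect more light. Before fixing the timetable, measure both groups at matched depths at each site. At constant, safe power, set exposure to pilot time × required photons / pilot photons, using the dimmer group's counts, and choose a threshold that admits that group. Provisionally allow twenty seconds per frame. Reserve time to rescan a few fields for longer at a lower threshold, where a rising long-lifetime fraction would reveal missed cells, and divide the remaining time into fields.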